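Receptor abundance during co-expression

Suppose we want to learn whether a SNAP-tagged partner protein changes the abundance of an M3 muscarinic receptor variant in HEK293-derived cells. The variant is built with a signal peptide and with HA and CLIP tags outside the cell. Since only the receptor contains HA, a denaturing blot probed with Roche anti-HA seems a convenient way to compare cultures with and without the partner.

Convenience here costs most of the signal. The bulk of this receptor in these cells is a mature, N-glycosylated species of about 110 kDa, which Roche anti-HA misses, leaving just a fainter band below it.

NEB's anti-SNAP antiserum binds CLIP and shows both species. Because it also detects the SNAP-tagged partner, run lysates expressing each construct alone, plus a non-expressing control. If the partner runs clear of both receptor bands, make the comparison with this antiserum. If they overlap, compare binding-competent receptor in membranes through specific binding of about 15 nM [3H]QNB.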